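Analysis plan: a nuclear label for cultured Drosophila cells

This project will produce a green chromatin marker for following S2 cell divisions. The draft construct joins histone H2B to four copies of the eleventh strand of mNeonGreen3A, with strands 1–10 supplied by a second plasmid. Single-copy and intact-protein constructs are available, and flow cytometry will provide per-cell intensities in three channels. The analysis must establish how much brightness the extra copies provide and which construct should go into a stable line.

A quick reading of the draft construct could wrongly conclude that extra copies are of little use in fly cells. Four native mNeonGreen3A strands can be expected to give little more signal than one, probably because their hydrophobic residues associate and prevent complementation. We will therefore redesign the repeat before judging copy number.

1. We will model the isolated array to locate contacts between repeats, then inspect the barrel for dispensable residues. The targets are the final aspartate and two methionines, which contribute little to folding. The methionines also join the predicted cluster.

2. Every redesigned repeat will retain only positions 1–13. Variants will add one or two terminal aspartates to encourage repulsion, with or without tyrosine replacing phenylalanine 12. All will keep five-residue glycine-serine spacers.

3. Each array will be fused to H2B, since free arrays are dim. If synthesis fails, we will double shorter units by BglII/BamHI ligation.

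4. Candidates will compete as four-copy arrays alongside the native array, because single tags cannot reveal interference between repeats. The tag transcript will also express a reference fluorophore, and the large fragment will have its own marker. Transfections will contain a fourfold excess of large-fragment plasmid at constant total DNA.

5. Among marker-positive cells, brightness B will be the median of green signal divided by reference signal. Gain will be B(4)/B(1), using each variant's own single tag. Selection will rest on array brightness relative to intact mNeonGreen3A, since a weak single tag exaggerates gain.

6. We will reject candidates with shifted emission or aggregates in strongly expressing cells, and repeat these checks for any longer array.

Self-association is inferred from a moderately confident prediction, and the benefit in human cells may not carry over to S2 cells. An edit will be adopted only if its array outperforms the native array here.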